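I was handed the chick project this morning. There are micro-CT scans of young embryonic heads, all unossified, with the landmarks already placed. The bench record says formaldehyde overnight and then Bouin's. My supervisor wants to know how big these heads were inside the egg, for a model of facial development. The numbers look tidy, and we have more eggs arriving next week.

Ordinarily I would allow 10–20% for shrinkage and move on, but that range ignores which fixative was used. With Bouin's, a day 10.5 mouse head can end up a little under three quarters of its original linear size. If my chicks all contracted similarly, their numbers would look just this tidy.

What I need is fresh size = measured size / fraction retained. The mouse value is 0.735, meaning an increase of about 36%, so merely adding a quarter would not get me there. Centroid size, the root of the summed squared landmark distances from the centroid, is already a length and needs no cube root.

I can only pencil that value in. It has little evidence behind it, findings differ between labs, and I have another species. The new eggs will let me get my own.

First, I'll spread each batch across our old protocol and the alternatives, staging by somite count. Second, I'll photograph each embryo under liquid, lying the same way, after dissection, after fixation, and after scanning. Third, I'll use matching landmarks throughout and divide the mean centroid size at each point by the fresh mean. Fourth, I'll superimpose the configurations, regress out stage, and find each head's Procrustes distance from its fresh self. Fifth, I'll reposition and remeasure about ten on different days to see whether the changes exceed my own error. A fixed embryo might simply lie differently.

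One alternative will be overnight 4% formaldehyde plus 5% glutaraldehyde, with an hour of iodinated contrast before scanning. Such mixtures cost mouse heads under a tenth of their size, but the 1% glutaraldehyde version can lose its shape in air, so size alone won't decide it.

I'll hand over raw values, factors, and rounded estimates for each fixative separately, noting that a factor from photographs assumes depth shrinks similarly.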